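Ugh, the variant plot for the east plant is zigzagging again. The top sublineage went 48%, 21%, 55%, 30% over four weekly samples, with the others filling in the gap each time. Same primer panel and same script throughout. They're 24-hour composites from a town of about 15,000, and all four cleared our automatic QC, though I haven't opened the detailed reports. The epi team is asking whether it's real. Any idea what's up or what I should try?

My best bet is sampling noise from too few viral genomes going into the PCR. Real lineage shifts rarely reverse by 25 to 35 points every week, and a few dozen starting copies can still produce enough reads to pass automatic QC.

Check the Cts and open those reports first. Cts above roughly 32 to 33, patchy coverage and a lineage's defining mutations at very different frequencies all point to low input. Concentrate more wastewater and pool two or three independent RT-PCRs. If a tenfold dilution shifts Ct by much less than 3.3 cycles, clean up the extract to remove inhibitors.

Next, see who fills the gap. If it's close relatives, the software may be swapping them whenever a distinguishing amplicon drops out. Collapse them into their parent and replot, keeping that grouping if the line smooths out.

Less likely, a few heavy shedders or visitors are swinging your small catchment. The deciding test is to sequence all four extracts in duplicate from the RNA. Disagreeing duplicates mean technical noise, while matching zigzags point to what was collected, so check sampler logs and flows.

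For now, I'd tell the epi team: "This sublineage averages roughly 40%, with no clear trend. The weekly swings are probably noise, and we're checking." Show them a three-week rolling average.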